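What do a button-pressing task and a crawling worm have in common? People slow down when a rehearsed sequence of buttons is replaced, but begin recovering within a few cycles. A score covering the entire block therefore probably makes the initial disruption look too mild.

A worm, meanwhile, can trade turning for regular undulation with little change in its overall bending, because one grows as the other shrinks. Both scores lose a specific effect by bundling it with something else.

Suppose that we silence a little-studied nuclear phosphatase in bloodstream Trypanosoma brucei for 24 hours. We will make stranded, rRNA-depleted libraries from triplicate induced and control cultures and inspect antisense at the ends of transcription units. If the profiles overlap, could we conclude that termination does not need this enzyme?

These profiles also bundle components, allowing a dominant one to hide movement in another.

| Case | Combined score | Hidden change | Masked by |
|---|---|---|---|
| Buttons | Block average | Early slowing | Later trials, probably |
| Worm | Total bending | More undulation | Less turning |
| RNA | All antisense | More tailed antisense | Other antisense, probably |

Overlap could thus wrongly clear the enzyme. It would argue against a broad increase like that after histone H4v loss, which depletion detects. It would leave open local peaks like those after loss of the DNA base J, which appear with poly(A) selection, where baseline antisense is 10–100 times lower.

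Reanalysis can separate trials or postures, but these RNA fractions need their own libraries. Prepare stranded poly(A) and depleted libraries from every sample, compute induced-to-control ratios within each, and state the RNA fraction beside each conclusion.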